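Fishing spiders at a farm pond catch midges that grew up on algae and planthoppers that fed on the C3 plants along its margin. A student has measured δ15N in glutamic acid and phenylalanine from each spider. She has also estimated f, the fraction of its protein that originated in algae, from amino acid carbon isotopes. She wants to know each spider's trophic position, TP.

Follow D, glutamic acid δ15N minus phenylalanine δ15N, up the chain. Producers start at β = 3.4f − 8.4(1 − f). The TP − 2 steps leading to the prey each add 7.64‰. The single spider step apparently adds only 1.89‰. Thus D = β + 7.64(TP − 2) + 1.89, which rearranges to:

TP = 2 + (D − β − 1.89) / 7.64

Treating all steps alike counts the last as 1.89/7.64 of a level, losing about 0.75. The 1.89 is provisional, so she should also measure prey and check that spiders sit roughly one level higher.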